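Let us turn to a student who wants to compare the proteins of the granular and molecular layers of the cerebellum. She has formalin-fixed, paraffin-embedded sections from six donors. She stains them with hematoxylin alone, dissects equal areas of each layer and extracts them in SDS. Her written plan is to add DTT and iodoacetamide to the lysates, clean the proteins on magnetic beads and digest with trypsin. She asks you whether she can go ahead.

You may remember that with H&E sections, reducing and alkylating in the lysate can forfeit most of the peptide yield, probably because of eosin. For those, we wash the proteins on SP3 beads first. But look at what she put on her slides. She used only hematoxylin, so there is no eosin, and nuclear staining by itself does not bring on this loss. She has no reason to rearrange anything. Tell her to reduce and alkylate in the lysate, then bind, wash and digest, just as she planned.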